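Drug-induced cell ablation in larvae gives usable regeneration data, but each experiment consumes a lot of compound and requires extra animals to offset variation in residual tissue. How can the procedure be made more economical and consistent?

Assuming this is nitroreductase ablation in zebrafish, the biggest saving comes from moving to an NTR2.0 line. It typically works with 0.1 to 1 mM metronidazole, compared with about 10 mM for the original enzyme, so you can ablate thoroughly well below toxic doses. If you need to keep your line, try ronidazole at around 2 mM, comparing cost per experiment because it can cost more per gram.

Next, tackle uneven transgene expression, a common cause of residual tissue. Outcross verified carriers from a single-insertion line so that all positive larvae have the same copy number. Collect eggs within an hour, rear them at a fixed density at 28.5°C, and exclude dim or patchy larvae before treatment. Split each clutch across all groups.

Run one small pilot with three doses in twofold steps, exposures of 24 and 48 hours, and about eight larvae per condition. Include vehicle controls and treated non-transgenic siblings. Choose a dose one step above the lowest that gives full ablation, provided the siblings stay healthy, since working at the threshold magnifies small differences. If residual tissue persists regardless of dose, suspect silenced expression or newly formed cells, which more compound won't fix. In a rapidly growing tissue, immature cells may switch on the transgene only after washout, so try starting once developmental proliferation falls, at about 7 dpf for pancreatic acinar cells. The benefit is less certain in other tissues, so locate the fall with EdU in untreated larvae and pilot a start on either side of it.

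Then cut the volume. Ten larvae in 2 to 3 mL in a 12-well plate use about a tenth as much drug as a Petri dish. Transfer them with mesh inserts, or remove nearly all the medium first, because carryover dilutes small volumes unpredictably. Make one fresh, fully dissolved batch for all wells, protect it from light and replace it daily.

To save animals, image each larva before treatment, after ablation and during recovery, housing them singly after washout. You can then include starting size and residual tissue as covariates and avoid separate cohorts for each time point. Set the acceptable residual in advance, use the pilot variance to calculate group sizes, and spread those animals over at least three clutches.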